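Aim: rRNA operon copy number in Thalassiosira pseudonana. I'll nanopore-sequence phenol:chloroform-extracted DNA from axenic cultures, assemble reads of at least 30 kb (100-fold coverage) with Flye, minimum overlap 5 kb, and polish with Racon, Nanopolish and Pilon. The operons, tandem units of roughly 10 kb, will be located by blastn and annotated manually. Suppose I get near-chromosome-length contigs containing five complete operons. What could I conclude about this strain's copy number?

Let's draw five 10 kb units in a row. That is 50 kb, and to count them directly we need reads anchored in unique sequence on both sides. A 30 kb read covers only three units. Because rRNA repeats are nearly identical, internal reads overlap equally well at many positions, so Flye can represent an array of dozens with just a handful. Long contigs elsewhere offer no protection, and the error could easily be severalfold.

Now we follow the material through the steps. Axenic culture removes foreign rDNA. Phenol:chloroform should not appreciably select against these repeats, but mixing and pipetting shear the molecules that might span them. The 30 kb filter could skew their representation if rDNA breaks preferentially, although probably much less than collapse does. The 5 kb minimum overlap cannot distinguish units, and Racon, Nanopolish and Pilon correct local sequence without restoring missing copies.

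Fortunately, collapsed copies leave their reads behind. We can map the nanopore reads before length filtering, and separately the short reads used for Pilon, to a reference containing one nuclear rDNA unit with the others masked, retaining the organelle genomes. Dividing its depth by that of single-copy regions of similar GC content estimates copies per haploid genome.

We can therefore conclude only that five operons were assembled, and the true number is probably considerably higher. We should report the depth-based estimate, doubled for a diploid cell, and accept five only if depth and reads spanning the whole array agree.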